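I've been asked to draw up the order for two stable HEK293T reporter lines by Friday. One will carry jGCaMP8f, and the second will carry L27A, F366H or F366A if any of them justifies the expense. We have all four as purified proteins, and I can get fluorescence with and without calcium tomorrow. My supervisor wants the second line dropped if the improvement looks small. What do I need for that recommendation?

The spending decision rests on the size of a gap, and that gap depends on magnesium. In 2 mM MgCl₂, calcium-free jGCaMP8f gets brighter and keeps only about a quarter of its range. L27A fares similarly, but the F366 mutants keep much more. Our plain EGTA buffer could give nearly the right order and still persuade me to cancel a worthwhile line.

I'll put each protein at 1 μM in 50 mM HEPES, 100 mM KCl, 5 mM EGTA and 2 mM MgCl₂, pH 7.5, 20°C. I'll read, saturate with CaCl₂ at steady pH, reread, and divide the second value by the first. I also want saturated brightness, as F366H gives under half the parent's signal.

Those numbers only earn a mutant a transient transfection, since purified ranges don't carry over to every cell type. I'll image the finalists in our HEK293T cells alongside jGCaMP8f and GCaMP6f, using our agonist and 5 μM ionomycin.

On Friday I'll ask to reserve the second line's budget, then release it for a mutant that clearly wins in those cells.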